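Dear student,

Established stocks bring peculiarities of their own, which we easily credit to our experiments.

The production bacterium Bacillus subtilis WB800 carries old cloning DNA in its chromosome. A PCR test for a newly introduced plasmid's backbone can therefore be positive in cells that never received it, making failure look like success.

Likewise, a control stock of fruit flies can die early from an unnoticed infection, probably Nora virus. An ordinary mutant then appears long-lived beside it. In both cases, the supposedly blank reference supplies the result.

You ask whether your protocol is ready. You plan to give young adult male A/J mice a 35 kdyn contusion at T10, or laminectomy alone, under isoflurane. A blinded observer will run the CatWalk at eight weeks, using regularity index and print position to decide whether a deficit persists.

Your shams are your blank, and they too bring something with them. Uninjured A/J mice have regularity near 50% and abnormal print positions. Mild contusion barely shifts either, probably because both start so poor, so you could report recovery in impaired animals. Flies can be cleaned by bleaching their embryos, but here you need a different measurement.

Before starting, make girdle support primary. This is the percentage of time spent on only the forepaws or only the hindpaws, and it is where the lasting A/J deficit chiefly appears. Make four-paw support secondary. The evidence is limited, so pilot both in sham and injured A/J mice at eight weeks, test two-sided, and check the results against open-field Basso scores.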